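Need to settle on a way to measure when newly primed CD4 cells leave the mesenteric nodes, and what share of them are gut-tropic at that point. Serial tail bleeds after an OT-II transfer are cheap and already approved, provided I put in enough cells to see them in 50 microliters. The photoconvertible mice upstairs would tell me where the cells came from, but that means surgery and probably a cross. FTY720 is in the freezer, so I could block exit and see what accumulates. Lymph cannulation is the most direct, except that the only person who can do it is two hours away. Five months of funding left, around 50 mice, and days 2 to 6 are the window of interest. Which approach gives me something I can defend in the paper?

I'd run a terminal time course with short FTY720 blocks. It fits your deadline, and terminal bleeds give you roughly ten times more blood, so you can transfer fewer cells.

Use four mice to check detection at about 50,000 OT-II cells each. Then harvest four controls daily on days 2 to 6 (20 mice), and four treated mice daily on days 3 to 6 (16 mice), giving FTY720 at 1 mg/kg i.p. 24 hours beforehand. Check now that your protocol covers the drug.

Even 50,000 cells can inflate the early gut-tropic share. With i.p. ovalbumin and poly(I:C), that dose raises the α4β7+ fraction in mesenteric nodes on day 3, though the bias fades by day 5 and exit seems unaffected. Give four more mice 5,000 cells and compare nodes on day 3, when their blood will hold too few donors to phenotype. If the doses differ, report the early share as dose-dependent. That leaves six mice to repeat the key interval.

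Count donor cells with beads in mesenteric nodes, peripheral nodes, spleen and blood, measuring α4β7, CCR9 and dye dilution. The first interval when treatment removes divided cells from blood and retains them in mesenteric nodes brackets exit. The phenotype of the cells missing from blood estimates the gut-tropic share, and will probably be less noisy than nodal accumulation.

FTY720 acts on all nodes, so describe the result as egress-dependent appearance in blood, with mesenteric origin inferred. If origin must be shown directly, spend the last six mice on cannulation at the peak, ideally of mesenteric efferent lymph, and contact your colleague now. Photoconversion is better only if suitable donors and surgical approval already exist, since the cross alone would take about three months.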